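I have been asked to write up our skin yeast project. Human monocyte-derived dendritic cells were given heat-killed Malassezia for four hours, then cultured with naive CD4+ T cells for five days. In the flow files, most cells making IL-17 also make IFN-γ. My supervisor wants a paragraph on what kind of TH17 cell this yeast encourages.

Dendritic cells need many hours after dectin-1 engagement to activate TGF-β, which holds back IFN-γ in developing TH17 cells. Our four-hour schedule could therefore have reversed the apparent phenotype. I don't know the kinetics for Malassezia, so I'll compare four-hour and 48-hour priming within donors, supplementing some four-hour co-cultures with 20 ng/ml active TGF-β1. If both changes shrink the IFN-γ+ share of IL-17+ cells, our T cells probably just arrived too soon. Meanwhile, my paragraph can describe only what four-hour priming produced.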